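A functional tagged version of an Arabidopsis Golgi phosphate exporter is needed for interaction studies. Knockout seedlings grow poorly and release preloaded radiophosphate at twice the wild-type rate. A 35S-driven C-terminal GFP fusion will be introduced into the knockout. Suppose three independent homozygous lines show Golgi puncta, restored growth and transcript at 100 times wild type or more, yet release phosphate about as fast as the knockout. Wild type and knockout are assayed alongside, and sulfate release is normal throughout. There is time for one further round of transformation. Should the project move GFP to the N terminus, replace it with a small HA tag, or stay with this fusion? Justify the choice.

GFP adds bulk to the C terminus, where it could cover a sorting signal or obstruct transport. Yet the fusion forms Golgi puncta and restores growth in three independent lines, which argues against a dead or wholly misplaced protein. A partly impaired protein rescued by sheer abundance remains possible. Insertion damage would hardly repeat itself three times.

Could loading and washing make the seedlings leaky? Wild type goes through the same handling, and sulfate release is normal throughout, so general membrane damage is a poor explanation. The excess release appears specific to phosphate.

Then there is the 35S promoter. Besides ensuring expression, it supplies at least a hundred times the usual transcript, including in cells that may normally make little. Protein need not rise in proportion, but this protein moves the very ion being measured. An excess could disturb phosphate partitioning in the secretory pathway, or saturate Golgi retention and spill onto the plasma membrane. If it can conduct phosphate down its electrochemical gradient there, it would let phosphate out of the cell, and a thin surface pool would be easy to miss beside bright puncta.

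So the knockout and the transgenic lines could release phosphate equally fast for different reasons. The knockout may fail to recover phosphate from the Golgi and lose it through secretion, while the overexpressors regain that function and acquire a new leak. This fits restored growth alongside abnormal release more comfortably than simple failure to complement does, though it is not proof.

Moving GFP or substituting HA under 35S would retain that ambiguity and spend the last transformation. An N-terminal tag would also introduce an untested effect on targeting, while HA would sacrifice live imaging. Such high expression is undesirable for interaction work anyway, because it encourages spurious partners.

I would stay with the C-terminal GFP fusion and transform it into the knockout under the gene's own promoter, choosing lines with transcript near wild-type levels. If growth and phosphate release both normalize, those lines go into the interaction studies. If release stays high, I would treat the fusion as only partly functional and its partners as provisional.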